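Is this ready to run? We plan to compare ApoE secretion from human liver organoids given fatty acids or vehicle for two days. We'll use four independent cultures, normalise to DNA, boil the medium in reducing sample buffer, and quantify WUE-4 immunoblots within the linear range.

Not quite. Your treatment could change the molecule as well as its quantity, and you have only one site to recognise it by. Covered sites go uncounted. Some antibody fragments, for example, miss closed HIV envelope assemblies yet bind separate subunits, probably because adjacent subunits are in the way.

Your possible obstacle is sialic acid, which boiling won't remove. If fatty acids increase it, steady secretion could look reduced.

WUE-4 under-detects sialylated ApoE, and treatment can raise sialylation, as inhibiting microsomal triglyceride transfer protein does in primary hepatocytes. For your organoids that is only a suspicion, so test it. Before boiling, split every sample, controls included, and incubate with neuraminidase or buffer for an hour at 37°C. Run pairs on one gel, check that digestion is complete and signals remain linear, and compare the digested lanes.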